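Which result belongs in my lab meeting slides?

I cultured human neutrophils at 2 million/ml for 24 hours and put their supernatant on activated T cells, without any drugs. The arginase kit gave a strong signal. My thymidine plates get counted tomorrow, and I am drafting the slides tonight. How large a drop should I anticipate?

Best answer: Anticipate a rise. Your kit reports what arginase can do under ideal conditions. Actual arginine depletion is slow, so suppression generally requires 48 to 72 hours of conditioning. Until then, a small stimulatory factor released in the first minutes has the upper hand.

Those timings have little independent confirmation, so check yours. Repeat with collections at 30 minutes and one, two and three days, giving duplicate cultures 1 mM nor-NOHA from time zero. Plot counts divided by the matching donor's activated medium control, and see where the untreated curve falls below one.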